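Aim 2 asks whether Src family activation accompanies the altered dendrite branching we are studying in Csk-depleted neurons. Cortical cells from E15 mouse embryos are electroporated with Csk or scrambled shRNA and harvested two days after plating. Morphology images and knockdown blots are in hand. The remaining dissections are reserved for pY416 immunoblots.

**Planned analysis.** The endpoint will be R = surface-associated pY416 / input pY416, because kinase elsewhere in the cell can mask activation at the plasma membrane in whole lysates. We will label intact neurons with sulfo-NHS-biotin, quench, lyse in 1% Triton X-100, reserve input, and capture on streptavidin. Lysis will exclude SDS, since the unlabeled kinases are recovered only through their surface partners. With loading proportions fixed, knockdown R / paired control R will be compared with one by t test. Both signals will also be reported. Prior evidence is narrow, so a pilot will set replication.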